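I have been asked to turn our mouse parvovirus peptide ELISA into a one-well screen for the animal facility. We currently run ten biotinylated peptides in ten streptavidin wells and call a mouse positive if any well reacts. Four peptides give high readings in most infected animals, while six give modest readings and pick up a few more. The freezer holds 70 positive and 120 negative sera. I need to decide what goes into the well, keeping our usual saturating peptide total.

I should begin with just the four strong peptides and make each of the others earn its place. Pooling all ten looks like the way to keep every positive, but a shared well typically reads lower than the serum's best peptide alone. With ten peptides, only about one neighbor in ten is identical, so antibodies probably hold on by one arm more often and wash off. Excess antigen would not prevent that. I expect strong peptides to lose a few points of sensitivity, whereas moderate ones could lose twenty or more.

My plan has six steps.

1. I will rank the peptides by signal strength and frequency of recognition, giving little credit for mice that barely clear a cutoff.
2. I will coat the strong four at a quarter of the total each, checking whether they represent more than one protein, which is preferable.
3. I will run the pool beside the individual peptides with identical sera, conjugate and substrate, including weak and single-peptide reactors. After subtracting each serum's no-peptide background, I will set the pool's own cutoff from the negatives, since it may be higher.
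4. I will calculate retention as pooled signal divided by best individual signal, estimating it separately for weak reactors. A serum is at risk if its best signal is below the pool's cutoff divided by typical retention. If retention were one half, it would need twice the cutoff.
5. I will add a moderate peptide only if the larger pool gains more positives than it loses at matched specificity.
6. I will confirm sensitivity on independent sera against both the ten-well panel and the best single peptide.

Labs have had differing results with small pools, so ours might lose little, and only the paired measurements will tell me. If we miss too many infected mice, I will keep separate wells.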